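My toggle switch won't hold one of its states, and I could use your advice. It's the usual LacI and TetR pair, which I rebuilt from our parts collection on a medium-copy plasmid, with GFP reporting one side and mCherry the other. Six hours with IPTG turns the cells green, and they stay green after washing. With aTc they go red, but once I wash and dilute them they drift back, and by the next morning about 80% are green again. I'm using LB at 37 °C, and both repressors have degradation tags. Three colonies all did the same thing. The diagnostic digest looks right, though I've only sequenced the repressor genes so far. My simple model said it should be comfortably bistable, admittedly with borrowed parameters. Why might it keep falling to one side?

Most likely the two arms are unbalanced, with too little LacI to keep TetR switched off. Since aTc gives red, that is your LacI-dominant state. Once the aTc is gone, leaky TetR starts repressing lacI and the cells slide back to green. Three matching colonies point to the design or a shared part, and borrowed parameters can easily miss this.

The degradation tag on LacI is my first suspect, because LacI has many operators to cover on a medium-copy plasmid, while TetR represses very tightly. The next is a faulty promoter or RBS, such as a lost lac operator, which neither your digest nor your sequencing would reveal. Send the whole plasmid for sequencing now. Compare the bases just upstream of each -35 box with the source constructs too, since RNA polymerase contacts that DNA and a new assembly scar can shift some short promoters severalfold. The third possibility is that red is stable but green cells outgrow it, especially if switching was incomplete.

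To separate these, induce with aTc overnight, wash twice, and follow the cells every hour or two, diluting to keep the OD600 below about 0.4. Use flow cytometry or microscopy if you can. A whole population drifting through intermediate colors indicates imbalance, whereas a distinct green group expanding suggests occasional flipping or competition. Compare red and green growth rates too, and weaken the mCherry RBS if red is much slower. Remember that untagged mCherry lingers, so rising GFP is the earlier sign of failure.

Run a parallel set with 0 to 20 ng/mL aTc after washing. If a dose too low to switch green cells keeps red cells red, you're close to bistability and modest tuning should do it. Include a culture in M9 with glycerol as well, since LB can contain traces of lactose that weaken LacI.

If the sequence is clean, I'd remove the LacI tag and, in parallel, try three or four weaker tetR RBSs spanning about a two- to twentyfold reduction. Test each in both directions for at least 20 generations without inducer, because you can overshoot and lose green. If none holds, restore any upstream junctions that the rebuild changed, or use a tighter lac promoter and a lower-copy backbone.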